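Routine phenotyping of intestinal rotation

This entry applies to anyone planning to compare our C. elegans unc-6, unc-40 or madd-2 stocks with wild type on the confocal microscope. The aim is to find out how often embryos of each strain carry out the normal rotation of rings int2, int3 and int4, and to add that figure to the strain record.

1. Use a membrane reporter. Looking for dorsal and ventral nuclei is unsafe in these stocks, because poorly rotated rings can have them too. How frequently this happens is still unknown.
2. Mount embryos uncompressed and match stages within 393–441 minutes, so that strains are comparable. Allow for twitching from about 409 minutes.
3. Budget one high-resolution stack per embryo, since membrane mCherry needs strong illumination.
4. Score cell boundaries in transverse projections, as this step reveals the defect. Normally, the originally right cell ends up roughly centred under the dorsal midline and the left cell over the ventral midline.
5. Read the controls first to check your scoring. About four in five should complete all three rings, whereas almost no mutants will.
6. Film left and right cells at lower intensity from before rotation. Int2 turns fully in roughly a third of mutants, usually counterclockwise from the front, which an endpoint score misses. Trust the movies if every cell stays traceable and wild-type int2 consistently goes clockwise.
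7. Enter boundary scores and direction separately in the strain record.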